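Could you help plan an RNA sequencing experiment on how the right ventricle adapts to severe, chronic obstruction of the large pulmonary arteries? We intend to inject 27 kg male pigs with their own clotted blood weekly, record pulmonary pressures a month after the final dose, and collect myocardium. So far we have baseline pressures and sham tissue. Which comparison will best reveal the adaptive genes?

Compare shams with animals whose overload is confirmed, but change the induction first, because clot dissolves. Flush 15–30 size 0 silk strands, each 15 cm long, individually with saline per session. These alone plug large arteries durably. Embolize left, right, then left at weekly intervals, sparing the right cranial lobe. Stop above mean pulmonary pressures of 40, 45 and 50 mmHg respectively, or earlier for falling output, complete occlusion or mean systemic pressure below 60. Evidence is limited and deaths occur, so verify roughly 50 mmHg four weeks later in pilot animals before sequencing.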